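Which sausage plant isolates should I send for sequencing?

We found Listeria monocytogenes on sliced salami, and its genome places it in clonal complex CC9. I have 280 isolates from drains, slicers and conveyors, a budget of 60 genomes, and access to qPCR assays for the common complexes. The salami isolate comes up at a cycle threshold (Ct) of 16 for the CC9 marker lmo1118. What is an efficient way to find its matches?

Most people would run the CC9 assay and discard everything negative. That can throw away matches, because lmo1118 can disappear from otherwise near-identical isolates, probably through flanking insertion sequences. Your Ct of 16 only shows that the salami isolate kept it. The screen may miss almost none of a clone or as much as a third, though evidence for the high end is slim.

Keep the CC9 positives, then find out what the negatives are. List your plant's known complexes, or those common in meat processing, and run their assays successively from commonest to rarest. Drop an isolate only when one is convincingly positive.

Define "convincingly" with your own positive and negative controls at similar DNA input. The cutoff belongs just beyond the early cluster of true positives, because wrong-complex signals can slip under published limits.

Sequence the unassigned leftovers after confirming their species. This also reveals how much your CC9 assay missed. Add positives from different equipment and dates, and a few rejects as a check. Matches are whichever genomes lie close to the salami genome, with or without the marker.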